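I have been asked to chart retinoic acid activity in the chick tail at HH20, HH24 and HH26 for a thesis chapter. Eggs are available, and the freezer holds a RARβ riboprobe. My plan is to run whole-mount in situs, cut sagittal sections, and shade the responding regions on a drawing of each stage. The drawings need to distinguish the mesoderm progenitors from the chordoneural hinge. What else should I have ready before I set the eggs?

I need a Crabp2 probe above all. RARβ is weak in the tailbud around HH24/25 despite active retinoic acid (RA) signalling, so I could end up leaving responsive tissue unshaded. A handsome trunk signal would reassure me about the probe while telling me nothing about the gene's sensitivity further back.

Crabp2 is also an RA target, and it gives a distinct tailbud pattern across my stages. I trust it there because blocking RA synthesis or receptors usually reduces the stain.

I'll hybridise all three stages for it and then section. At HH20, I expect staining in mesoderm progenitors but not in the hinge. By HH24 it should include the neural part of the hinge, and by HH26 a few distal notochord cells. RA dependence hasn't been established for those two later sites individually, so my legend will describe them simply as expressing Crabp2.

The drawings should show location only, since darkness of stain gives me no RA concentration. I'll use flat shading, and I'll make the new probe before the eggs go in.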